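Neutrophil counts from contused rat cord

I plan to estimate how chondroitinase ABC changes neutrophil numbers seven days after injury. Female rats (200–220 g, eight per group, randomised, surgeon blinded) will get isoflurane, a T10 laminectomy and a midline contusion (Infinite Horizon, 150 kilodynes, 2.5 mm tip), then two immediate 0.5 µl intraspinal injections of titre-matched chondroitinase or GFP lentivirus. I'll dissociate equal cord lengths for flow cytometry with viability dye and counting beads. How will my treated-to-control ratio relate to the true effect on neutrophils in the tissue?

Your neutrophils start in the blood, so the first question is whether those you count had actually entered the cord. An unperfused segment might hold a microlitre or two of blood, contributing very roughly a thousand or a few thousand cells. That could matter by day seven, when infiltration is well past its peak, and a similar addition to both groups would pull the ratio towards one. Ordinary saline perfusion should make this small.

Next, the cells must leave the tissue and survive preparation. Some will stay in undigested fragments, some will go with the myelin or stick to the strainer, and some will die and be excluded by the dye. Beads correct for the fraction of the final suspension acquired, but cannot recover those earlier losses. Your absolute counts will therefore be low, although proportional losses shared by both groups cancel in the ratio.

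The loss that might not cancel is trapping in matrix, since chondroitinase digests matrix in only one group. Easier release would inflate treated counts and could hide a reduction. To conceal a true halving, however, recovery would have to double. That seems unlikely: the enzyme removes glycosaminoglycan chains while leaving core proteins and collagen, the scar is still immature at seven days, and neutrophils are loosely held cells that thorough dissociation releases fairly readily. A modest difference is possible and would matter mainly for a small effect.

I would expect your ratio to approximate the true relative effect on viable neutrophils in that segment at day seven, even though both counts underestimate the tissue totals. Perfuse, centre each segment on the epicentre, dissociate both groups identically and report cells per segment. If the difference is only around 10 to 20%, check it with neutrophil staining in sections before relying on it.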